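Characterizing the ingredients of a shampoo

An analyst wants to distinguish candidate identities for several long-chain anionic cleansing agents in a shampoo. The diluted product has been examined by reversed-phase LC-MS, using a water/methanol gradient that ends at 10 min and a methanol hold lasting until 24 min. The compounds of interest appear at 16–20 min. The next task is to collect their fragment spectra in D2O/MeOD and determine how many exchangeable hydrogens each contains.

Such paired data come from two separate separations, and changing solvents can change retention. Surfactants with a polar head and long apolar tail that ordinarily elute during the methanol hold may emerge up to roughly ten minutes earlier in D2O/MeOD, sharpened and grouped near the gradient's end. Windows centered on their original times would then be empty. Here, acquire and match from 8 min to beyond 20 min, since some may not move, and examine 10–13 min first. Evidence across columns is lacking, so check a late surfactant standard in both eluents.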